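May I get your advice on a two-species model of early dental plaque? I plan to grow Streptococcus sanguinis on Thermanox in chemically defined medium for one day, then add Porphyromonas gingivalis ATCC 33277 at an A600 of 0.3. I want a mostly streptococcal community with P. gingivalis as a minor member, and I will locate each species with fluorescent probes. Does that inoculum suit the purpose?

Add the P. gingivalis at 0.3, as you propose. At that density it is retained in a day-old S. sanguinis biofilm as a small minority, which is the community you are after.

The time to be wary of a large inoculum is when ATCC 33277 has to build a multi-day biofilm by itself on bare Thermanox. There, heavier seeding can cut biofilm formation or block it, and I would tell you to begin at 0.01. Your cells will be joining an existing streptococcal layer, so that advice gives you no reason to dilute them.

Seed S. sanguinis on the coverslips at an A600 of 0.3 in your defined medium and let it grow for a day. Then introduce P. gingivalis at a final A600 of 0.3, continue anaerobically to your planned endpoint, and rinse gently before fixing and probing. Expect streptococci to dominate the images, and don't mistake the scarcity of P. gingivalis for a failed inoculation. Go ahead with the design you have.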